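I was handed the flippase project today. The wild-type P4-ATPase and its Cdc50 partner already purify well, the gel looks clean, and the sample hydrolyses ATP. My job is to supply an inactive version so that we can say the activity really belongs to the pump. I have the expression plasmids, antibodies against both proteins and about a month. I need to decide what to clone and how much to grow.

My instinct is to remove the phosphorylated aspartate, but that assumes the cells will still accumulate the complex. Drs2p D560N is the warning: both it and Cdc50p become scarce. If mine did that, I would also lose any hitchhiking ATPase, and a silent assay would settle nothing. A clean gel doesn't exclude such a contaminant.

I'll therefore lead with Glu-to-Gln in the dephosphorylation motif, matching Drs2p E342Q, which gives full yield. It should still form phosphoenzyme, but that is fine for my question.

I can't generalise confidently from one yeast complex, so I'll grow both mutants beside wild type. First I'll blot equal membrane protein for the two subunits. If both are faint already, I won't waste days adjusting the column. Next I'll load pilot eluates by culture volume against a wild-type titration. Dividing our normal volume by each mutant's fractional yield tells me what to grow.

I want normal subunit amounts, ordinary background and no response to activating lipid. Failure to rescue a deletion strain would confirm inactivity independently.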